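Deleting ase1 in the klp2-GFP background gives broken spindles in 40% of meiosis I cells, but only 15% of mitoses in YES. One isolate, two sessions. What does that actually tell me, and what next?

It suggests that meiosis I spindles depend more on Ase1, but only in this strain and these conditions. Losing Ase1 alone breaks spindles. The meiotic excess could be real, or reflect a partly defective Klp2-GFP, nitrogen starvation or a second mutation in your single isolate. Tagging Klp2 can itself lengthen metaphase I spindles, even when growth and spore counts look normal.

Backcross and compare wild type, klp2-GFP, ase1Δ and the double, using two or three isolates each and homozygous matings. Score about 50 spindles per genotype and division over three sessions, including mitoses in low-nitrogen medium.

If untagged ase1Δ shows the same gap, the tag isn't its cause. If only the double does, retag Klp2 or drop the tag. If low nitrogen closes the gap, it's nutritional. Record spindle length and stage at breakage too, since longer-lived spindles have more opportunity to fail.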